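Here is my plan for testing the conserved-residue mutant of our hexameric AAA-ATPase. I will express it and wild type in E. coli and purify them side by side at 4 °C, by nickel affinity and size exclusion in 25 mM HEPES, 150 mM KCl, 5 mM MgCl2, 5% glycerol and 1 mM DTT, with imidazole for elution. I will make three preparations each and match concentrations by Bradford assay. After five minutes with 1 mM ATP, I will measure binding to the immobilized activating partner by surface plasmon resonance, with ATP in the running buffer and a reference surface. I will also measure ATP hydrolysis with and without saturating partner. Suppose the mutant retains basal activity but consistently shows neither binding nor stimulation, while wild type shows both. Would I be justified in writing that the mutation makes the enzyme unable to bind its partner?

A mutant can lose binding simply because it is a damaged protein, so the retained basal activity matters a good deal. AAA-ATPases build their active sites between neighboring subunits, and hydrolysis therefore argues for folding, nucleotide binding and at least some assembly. Those shared sites also mean that nucleotide can help stabilize the ring, and your purification buffers contain none. Would both proteins tolerate that equally? Wild type might, while the mutant settles into a state that still hydrolyzes ATP but cannot engage its partner. All three preparations would repeat the effect, and both assays would inherit it.

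That argument only opens the possibility. It has been found experimentally that a mutant can lack binding and stimulation when purified without nucleotide, yet show both when purified with ADP, and that five minutes in ATP need not erase the difference. The evidence is narrow and the mechanism unsettled.

I would not write that sentence yet. Split the cells for both proteins before lysis, and purify one half as planned and the other with 1 mM ADP in every buffer, including size exclusion. Equalize the carried-over ADP in the assays, then compare mutant with wild type within each condition. If the mutant fails both ways, report that the mutation abolishes detectable binding. If either preparation binds, the enzyme is capable of binding, and you should report both results.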